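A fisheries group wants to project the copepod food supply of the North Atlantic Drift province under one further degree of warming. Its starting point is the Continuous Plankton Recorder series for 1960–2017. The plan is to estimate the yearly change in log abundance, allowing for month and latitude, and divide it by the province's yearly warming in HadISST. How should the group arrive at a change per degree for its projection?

First establish whether the sampled water warmed at the rate you intend to divide by. To see why, describe the full monthly 1° grid by least squares:

T = month effect + a × (latitude − mean latitude) + b × (year − 1960) + r.

The residual r holds everything omitted, including east–west differences and decadal swings. Over the whole grid it is uncorrelated with year. Ships, however, visit only some cell-months. Let u be year in that subset after regressing out month and latitude. Fitting the same equation to the subset gives

b(samples) = b(grid) + Σur / Σu².

Nothing forces the last term to zero, and spatial temperature contrasts dwarf decades of warming. In this province the term can cancel or outweigh the warming of roughly 0.01–0.02°C per year. Route drift toward colder water is one possible source.

So run both fits and compare the year slopes and their 95% intervals. The provincial rate serves where they agree, but here expect disagreement. The proposed ratio would then divide biological change by warming the samples never showed. Swapping in the sampled slope does not make the abundance trend provincial. Report that trend for the samples, and leave the ratio out of the provincial projection.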